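A membrane modeller would naturally assume that calcium found at the depth of the lipid headgroups is bound to them. Water penetrates that layer, however, carrying ions that touch no lipid. Models with very different binding can therefore give similar profiles. Whenever a measurement lumps the nearby with the incorporated, it overstates incorporation.

**Exercise.**

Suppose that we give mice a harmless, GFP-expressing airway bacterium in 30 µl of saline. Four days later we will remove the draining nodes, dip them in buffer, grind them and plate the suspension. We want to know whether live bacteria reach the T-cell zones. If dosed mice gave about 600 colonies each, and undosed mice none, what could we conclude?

**Solution.** Being in the tube, like being at the right depth, is a looser condition than the one we care about. Bacteria in lymphoid tissue correspond to bound ions. Those lodged in the capsule or adjoining lymphatics correspond to the hydrated ones, and grow into identical colonies. Reading all 600 as entrants could send us hunting for T-cell encounters that never happen. The undosed mice show only that the colonies came from dosing.

We could conclude that viable bacteria reached the node or its attachments. That many colonies can arise with almost no entry. To go further, take nodes from additional mice on day four, keeping their surroundings intact. Cut 10 µm sections at several depths, stain CD3 and B220, and scan each completely. Count bacteria in adjacent tissue, capsule or sinus, B zones and T zones. Intact bacteria in T zones, together with positive cultures, would support live delivery.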